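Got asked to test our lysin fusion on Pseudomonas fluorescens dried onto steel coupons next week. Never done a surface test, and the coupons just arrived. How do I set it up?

I'd run a small carrier test modelled on ASTM E2197: dry a known inoculum, cover it with lysin, then recover and count survivors against buffer-treated coupons. Do a trial without enzyme this week, because Pseudomonas can lose several logs just from drying.

Remove any protective film, wash the coupons in detergent to remove machining oil, rinse in deionized water and then ethanol, dry and autoclave. Grow the strain overnight in tryptic soy broth at 28°C, since it may not grow at 37°C. Wash and resuspend to about a billion CFU/mL in 20 mM HEPES, pH 7.4. Spot 10 µL per coupon and leave until just dry, usually 30 to 60 minutes.

Cover the spot with 50 µL of lysin in the same buffer, starting at one and ten times the concentration that works in suspension, or 1 and 10 µM if you don't know it. Leave for 30 and 120 minutes at room temperature in a closed box with damp tissue, so the drops don't evaporate. Use three coupons per condition, including buffer alone, untreated coupons recovered straight after drying, and 70% ethanol as a positive control. If your fusion needs EDTA, test that alone too.

Drop each coupon with its liquid into 10 mL of Dey-Engley neutralizing broth with glass beads and vortex for a minute. Promptly plate 100 µL of the neat liquid and tenfold dilutions, then count after one to two days at 28°C. Check beforehand that killing really stops, by adding a few hundred cells per plated volume to neutralizer with and without lysin. If counts differ, add proteinase K and recheck.

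CFU per coupon is colonies times dilution factor times 100. Subtract the treated mean log count from the buffer mean log count, and repeat on three days. You need at least 100,000 CFU on the controls to show a three-log kill. If your trial falls short, concentrate the inoculum or add 0.3 g/L BSA, the usual clean-condition soil, which can improve survival.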